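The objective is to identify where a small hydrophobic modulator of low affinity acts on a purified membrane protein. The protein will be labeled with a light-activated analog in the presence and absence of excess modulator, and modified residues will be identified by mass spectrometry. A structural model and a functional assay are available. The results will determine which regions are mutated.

Protection will raise a site's priority, while unprotected sites will be reported as unresolved. Even a 100-fold excess of modulator can leave a real site labeled if the analog binds more tightly or both fit together. We will titrate the analog across its active range and favor sites whose labeled fraction rises early and plateaus. Of these, protected sites will be mutated first, followed by reproducible, unprotected sites with independent structural or functional support. Mutations will target the lining of the docked modulator's pocket, which may lie one or two helical turns from the adduct.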